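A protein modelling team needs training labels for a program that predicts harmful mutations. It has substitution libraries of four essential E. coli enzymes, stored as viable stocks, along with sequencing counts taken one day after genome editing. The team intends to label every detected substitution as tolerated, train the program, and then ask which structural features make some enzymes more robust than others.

Question 1: What might the program wrongly learn?

It could mistake slow disappearance for structural robustness. Lethal variants can remain after recovery, contaminating each enzyme's labels to a different degree.

Question 2: How should the labels be obtained?

Passage all four libraries for about 15 further generations, sequencing every five at comparable depth. Assign labels at a common generation where the fraction of edits under about ten reads has stopped rising in every library.

Question 3: What if one library is still losing variants?

Extend the shared endpoint. Fifteen is only a starting estimate, and the observed plateau decides.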